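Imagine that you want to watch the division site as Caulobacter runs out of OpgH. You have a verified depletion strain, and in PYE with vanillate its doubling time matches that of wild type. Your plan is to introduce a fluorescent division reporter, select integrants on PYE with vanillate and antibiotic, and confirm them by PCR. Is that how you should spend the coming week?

I would change the plates. Your doubling time describes a strain that already exists. It does not tell you whether a new derivative can be recovered on that medium, and with OpgH those two things can come apart. Strains with engineered expression of this essential enzyme can fail to be recovered in PYE yet be obtainable in M2G minimal medium.

Why? Nobody knows. The low osmolarity of PYE may be responsible, or slower growth in M2G may help cells through construction. The evidence is slim and gives no size for the effect, though you can compare verified clones from both media yourself.

Now, whenever you add a reporter to this strain, go back to M2G. Work at 30°C, include your antibiotic, and start with 0.5 mM vanillate. Keep that inducer present throughout, because depletion kills in either medium. Wait longer than usual for colonies, then verify both the reporter and the depletion genotype. So build the reporter strain on M2G, and move to liquid PYE with vanillate once it is confirmed.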